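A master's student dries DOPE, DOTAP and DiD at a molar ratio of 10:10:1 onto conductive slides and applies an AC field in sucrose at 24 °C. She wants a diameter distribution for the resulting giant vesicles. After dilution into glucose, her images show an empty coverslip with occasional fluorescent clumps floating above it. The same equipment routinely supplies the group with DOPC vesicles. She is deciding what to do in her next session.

Images like these arise when a film hydrates but fails to release separate, sucrose-filled giant vesicles that can sink through glucose.

**1. Why might a fluid film fail to swell?**

Its bilayers must also come apart. Equimolar DOPE/DOTAP is lamellar by itself, but her recipe contains nearly 5 mol% DiD. That is enough dye to promote links between layers by about 20 °C, whereas the mixture remains lamellar near 4 °C. The connection between those links and failed swelling is inferred.

**2. Which change matters most?**

She should cool the chamber to 3 ± 1 °C for a full three-hour swelling in 150 mM sucrose. Nitrogen-plasma-cleaned slides and an amplitude stepped above the DOPC value belong in that cold procedure. Without cooling, they give little beyond multivesicular objects that do not sediment.

**3. How should she judge the next batch?**

She should verify the swelling temperature with a probe, transfer into osmotically matched glucose over avidin-coated glass, and allow 30 minutes at 20 °C. Only sedimented giant vesicles should be sized. Brighter fluid domains or an absence of visible fluctuations are no reason to exclude them.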